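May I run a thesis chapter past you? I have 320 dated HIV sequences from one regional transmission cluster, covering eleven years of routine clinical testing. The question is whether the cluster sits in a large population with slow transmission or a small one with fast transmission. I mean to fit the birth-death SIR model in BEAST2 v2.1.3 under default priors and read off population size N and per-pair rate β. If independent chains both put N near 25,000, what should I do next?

Hold off on concluding that the population is large and transmission slow, because that is the direction in which this setup errs on idealized simulated epidemics. There, its chains agree with one another while N comes out about five times too large and β typically about ten times too small. Answer your question with approximate Bayesian computation using a tree-shape kernel (kernel-ABC), which is much more accurate for that pair on simulated data.

Here is the order I would work in.

1. Find out how your own installation behaves, as results vary between laboratories. Simulate several alignments of 320 sequences dated over eleven years, with N and β fixed in advance. Analyze them with your version and priors, and set the estimates beside the values you fixed.
2. Turn your real alignment into a rooted, time-scaled maximum-likelihood tree. Ladderize it and divide all its branch lengths by their mean.
3. Choose bounded uniform priors and start the kernel-ABC Markov chain. Have it simulate ten trees for every proposal, keep 320 random tips from each, and ladderize and rescale them as you did yours.
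4. Measure their resemblance to your tree with the normalized subset-tree kernel, at a decay of 0.35 and a branch-length tolerance of 2. Average the ten scores, so that the chain can favor proposals that match better.
5. Let it run for roughly 10,000 steps as the acceptance tolerance, which is a different setting, declines from 0.02 to 0.01. Start early, because every step takes far longer than in BEAST2.

If the two methods disagree on your cluster, that alone cannot tell you which is right, since the true values for real HIV sequences are unknown. Use BEAST2 for the chapter's removal and sampling rates, and build your argument about N and β on the kernel-ABC estimates and their intervals.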